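Tracer injections are meant to sort developing mouse cortical neurons by where their axons go. Those labelled from lower brain regions form one class, and the rest are assumed to project within the forebrain. Small injections miss the earliest-born group, however, so the apparent order in which the classes arise can be reversed.

A marker plasmid has a similar job, identifying cultured cells that express a whole mixture of plasmids. With three or more, many marked cells fail to express the full set, for reasons unknown, and output per complete cell is underestimated. Each method is trusted to cover more than it does.

Exercise.

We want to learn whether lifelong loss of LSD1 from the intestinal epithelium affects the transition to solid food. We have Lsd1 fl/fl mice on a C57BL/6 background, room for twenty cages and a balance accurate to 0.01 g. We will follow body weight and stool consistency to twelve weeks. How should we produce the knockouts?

Solution. The outcome sums the work of a whole tissue, so it depends on how thoroughly that tissue is altered. Whatever escapes keeps functioning and may make up the shortfall.

Cre corresponds to the tracer or plasmid mixture, and unrecombined crypts to the cells missed. They probably supply enough absorption and secretion to make LSD1 seem dispensable. Neurons can be reclassified and cultured cells sorted, but a mouse's weight cannot be divided among its crypts, so coverage must be secured beforehand.

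Choose the Villin-Cre line by stock number. The constitutive Robine line can leave 10-40% of the epithelium LSD1-positive and the mice outwardly normal, while JAX 021504 can delete fully, with poor weight gain and diarrhea. Cross 021504 to fl/fl mice, then cross Cre-positive offspring back to fl/fl. Because outcomes vary between laboratories, stain duodenum, jejunum, ileum and colon from several knockouts, using stroma as the positive control. Expand only if LSD1-positive crypts are nearly absent.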